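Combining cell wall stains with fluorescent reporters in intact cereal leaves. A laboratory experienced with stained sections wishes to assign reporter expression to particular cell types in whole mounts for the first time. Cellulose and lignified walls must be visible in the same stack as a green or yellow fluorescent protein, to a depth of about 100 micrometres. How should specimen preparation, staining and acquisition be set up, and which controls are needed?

Use ClearSee with Calcofluor White for cellulose and Basic Fuchsin for lignin, as both are compatible with green and yellow proteins. Cut young, expanded blades into 2 to 3 mm strips, because reagents enter mainly through cut edges. Vacuum infiltrate fresh 4% formaldehyde in PBS, fix for one to two hours and rinse. Sinking does not prove adequate fixation, and requirements depend on the protein. In rice blades, mClover3 needs the adaxial surface scraped first and three hours under vacuum, released and reapplied every 15 minutes, to keep its signal. mNeonGreen survives poorly even then, so image it live or change reporter. Test other proteins and cereals separately. Clear in the dark for one to three weeks, changing the solution every two days.

Stain overnight in 0.2% Basic Fuchsin in ClearSee and wash for several hours. Follow with 0.1% Calcofluor in ClearSee for an hour, wash for another hour, and mount in ClearSee with a spacer.

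Choose a glycerol or silicone objective with sufficient working distance, one Airy unit and 1 micrometre steps. Scan sequentially, with the reporter first (488 nm excitation, 500 to 540 nm collection for GFP, or 514 and 520 to 550 for YFP), then Fuchsin (561, 600 to 650) and Calcofluor (405, 425 to 475).

Include stained and unstained wild type, an unstained reporter and each dye alone to reveal autofluorescence and bleed-through. Above all, compare one piece fresh, fixed and cleared before committing material, since reporter loss can make positive cells look negative. If signal or stain penetration is poor, scrape away the overlying tissue before fixation or use vibratome sections. Check your first cell assignments by comparing orthogonal views with familiar transverse sections.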